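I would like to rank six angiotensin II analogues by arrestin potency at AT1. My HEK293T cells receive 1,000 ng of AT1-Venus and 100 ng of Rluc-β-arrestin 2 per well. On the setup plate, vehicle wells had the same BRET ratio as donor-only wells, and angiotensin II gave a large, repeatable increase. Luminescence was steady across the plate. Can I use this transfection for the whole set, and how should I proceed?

Yes, keep it. Excess receptor causes trouble when spontaneous activity recruits arrestin ahead of the ligand, raising the baseline and squeezing the response. Your vehicle wells match donor-only wells, so that is not happening, and there is no reason to dilute the receptor.

Run a full concentration series of each analogue, with vehicle and angiotensin II on every plate and a constant reading time. Divide acceptor by donor emission, subtract the vehicle ratio and fit sigmoidal curves. Rank the EC50 values from independent transfections, and report maxima relative to angiotensin II.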